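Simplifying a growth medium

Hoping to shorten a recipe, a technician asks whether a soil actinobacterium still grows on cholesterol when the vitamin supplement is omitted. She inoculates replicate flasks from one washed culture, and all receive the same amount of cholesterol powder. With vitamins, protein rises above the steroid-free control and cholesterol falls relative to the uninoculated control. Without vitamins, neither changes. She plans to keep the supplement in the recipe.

Her decision is sound. Failure to grow on a steroid calls for trying no carrier, methyl-β-cyclodextrin and tyloxapol when delivery has never been shown to work for that particular strain and compound. Success with some other steroid would leave that question open. Here, however, the same strain consumes the same cholesterol powder in the supplemented flasks, so delivery is already adequate. She can read the comparison in the ordinary way, record that growth was not detected without vitamins, and continue using the complete medium with no carrier tests.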